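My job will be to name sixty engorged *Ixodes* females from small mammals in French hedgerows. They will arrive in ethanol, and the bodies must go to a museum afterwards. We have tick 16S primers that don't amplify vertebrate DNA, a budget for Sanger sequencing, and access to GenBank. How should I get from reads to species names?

Host blood is the obvious worry, but these primers won't amplify it.

What matters more is that my names will come from other people's identifications. Any lookup hands on the errors in its reference collection, and does so silently when the correct answer was never entered. The score says how alike two things are, and nothing about whether either was properly named.

Here the collection is GenBank, and my hosts make *I. acuminatus* a candidate. Its 16S can match JN248424.2, a complete mitogenome labelled *I. ricinus*, at 100%. Taking the top hit could therefore inflate our count of the common vector and erase a small-mammal specialist.

So I'll settle the references before naming anything. I'll list the species plausible for these hosts in France, with synonyms, and note which lack 16S or COI. I want several independent sequences for each, from our own identified vouchers if necessary. I'll align just the amplified region of references and queries, mitogenomes included, and build a bootstrapped maximum-likelihood tree per marker. Records that group away from their own species stay out pending verification. A tick gets a firm name when 16S, COI and morphology agree, and otherwise goes to the museum with a provisional one.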